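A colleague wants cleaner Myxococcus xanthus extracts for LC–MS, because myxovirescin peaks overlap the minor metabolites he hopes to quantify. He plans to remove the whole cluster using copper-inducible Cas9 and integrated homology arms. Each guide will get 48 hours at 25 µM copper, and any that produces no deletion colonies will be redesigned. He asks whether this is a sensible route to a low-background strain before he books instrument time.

Redesigning every guide that fails mild induction is customary, but it can throw away one that would deliver this strain. Some such guides give deletions in roughly 1–2% of colonies after brief exposure to copper well beyond the growth-stopping level, though only a couple of examples are known.

Before redesigning, he should grow the cells without copper, add 200 µM for about 4 hours, and spread plenty of copper-free plates. He should then test about 300 colonies by PCR, booking the LC–MS if a deletion is confirmed and changing the guide otherwise.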